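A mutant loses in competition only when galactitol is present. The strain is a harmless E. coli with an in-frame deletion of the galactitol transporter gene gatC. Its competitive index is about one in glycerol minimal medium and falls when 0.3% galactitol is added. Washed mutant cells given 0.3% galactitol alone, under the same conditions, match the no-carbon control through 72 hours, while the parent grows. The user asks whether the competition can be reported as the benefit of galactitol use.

The flat 72-hour curve on galactitol alone settles this. Transporter deletions mislead when another phosphotransferase system carries the sugar to the remaining enzymes, and the remedy then is to delete a pathway-specific enzyme and measure sensitivity separately. Here the mutant shows no such feeding at the working concentration, even with time for slow use to emerge. Keep the gatC strain. Calculate the index as usual, dividing the final mutant-to-parent ratio by the starting ratio, and report the difference between media, with replicate variation, as the benefit of galactitol use under these conditions.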